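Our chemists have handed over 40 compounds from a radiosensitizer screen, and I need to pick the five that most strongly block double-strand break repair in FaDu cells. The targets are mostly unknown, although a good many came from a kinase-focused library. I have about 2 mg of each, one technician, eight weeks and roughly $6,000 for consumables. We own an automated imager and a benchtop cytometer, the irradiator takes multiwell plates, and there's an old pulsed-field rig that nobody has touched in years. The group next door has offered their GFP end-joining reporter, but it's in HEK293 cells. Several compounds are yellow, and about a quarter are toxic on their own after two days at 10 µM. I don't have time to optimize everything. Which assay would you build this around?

I'd build it around residual γH2AX and 53BP1 foci in irradiated FaDu cells, in 96-well plates on your imager, with neutral comets deciding the final ranking. Imaging uses the right cells, needs little compound, and doesn't assume a particular repair pathway.

1. In weeks 1 and 2, make aliquoted 10 mM DMSO stocks and establish both assay windows. For foci, start with about 6,000 cells per well and 4 Gy, using 1 µM NU7441 or AZD7648 as the repair-blocking control and 10 µM KU-55933 as the ATM control.

2. In weeks 3 to 5, screen at 1, 3 and 10 µM in duplicate, on two separate days. Add compounds an hour before irradiation and leave them on. Fix at 30 minutes and 24 hours, with a matching unirradiated 24-hour plate. Shift the toxic compounds down tenfold.

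3. Shortlist by 24-hour foci after subtracting each compound's unirradiated count, using concentrations that retain at least 70% of cells without radiation. Compare cells of similar DNA content, since G2 arrest inflates counts, and exclude pan-nuclear γH2AX. Also advance anything that suppresses the 30-minute signal, because ATM-like inhibitors can hide unrepaired breaks.

4. Before dropping the rest, run each once on multiwell comet slides at its highest tolerated concentration, 6 hours after 20 Gy. Advance any with tails clearly above irradiated DMSO controls. The two markers share a signaling pathway, so a compound might let both form normally and then fade while breaks remain.

5. In weeks 6 to 8, test the best ten by neutral comet, immediately and about 2 and 6 hours after 20 Gy, in three independent runs. Include compound-only controls and score apoptotic comets separately. Choose the five that most delay rejoining at tolerated concentrations, even if their foci clear, and leave indistinguishable compounds tied.

Use red and far-red secondaries, since yellow compounds may fluoresce in the blue or green channels, and image compound-treated, unstained wells to check. Plates, antibodies, controls and comet supplies should fit within $6,000.

If the imager can't resolve foci reliably by week 2, use total nuclear γH2AX intensity or flow cytometry, accepting some loss of sensitivity. The HEK293 reporter is useful afterwards for assigning hits to end joining, but as a primary screen it would miss other pathways and suffer from two-day toxicity. I'd leave the pulsed-field rig alone, as reviving it could consume much of your eight weeks.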